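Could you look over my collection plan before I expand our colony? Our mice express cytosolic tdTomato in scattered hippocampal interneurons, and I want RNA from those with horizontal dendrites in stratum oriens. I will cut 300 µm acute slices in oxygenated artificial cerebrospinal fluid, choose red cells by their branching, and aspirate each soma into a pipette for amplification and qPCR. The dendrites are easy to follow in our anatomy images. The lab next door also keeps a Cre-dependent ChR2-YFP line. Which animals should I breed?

Breed your tdTomato mice. The reporter becomes a concern when unfixed tissue is frozen, thawed and air-dried, as for laser capture, because soluble protein apparently drains through the damaged membranes. Selecting by dendrites then calls for a multipass fusion like your neighbors' ChR2-YFP, which withstands drying, ethanol and xylene. For somata alone, you would first try tdTomato with fresh embedding and sections kept frozen until rapid dehydration.

Your slices are alive and never frozen. Healthy cells have intact membranes and will hold tdTomato throughout their dendrites, so proceed as planned.

1. Let the slices recover, and keep them superfused during collection.
2. Find healthy red cells below the cut surface, and photograph their dendrites before approaching.
3. Aspirate each soma with a fresh RNase-free pipette, and expel it immediately into lysis buffer.
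4. Take mock samples from the nearby neuropil to detect ambient RNA, and include controls without reverse transcriptase.
5. Amplify, confirm identity with interneuron markers, and check pyramidal and glial markers for contamination before interpreting your target genes.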